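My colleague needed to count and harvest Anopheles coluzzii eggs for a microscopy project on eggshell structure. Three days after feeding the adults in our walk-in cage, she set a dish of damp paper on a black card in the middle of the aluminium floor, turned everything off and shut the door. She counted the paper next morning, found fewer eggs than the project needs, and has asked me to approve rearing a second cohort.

Before rearing more adults, she should find out whether the dish caught what was laid. Closely related Anopheles gambiae often deposit eggs on shiny floors in large, unlit cages, perhaps taking the surface for water. Her black card probably offered little contrast once the lights were out.

I recommend repeating the collection with a dim, cool lamp aimed at the dish all night. She should move the dish next to the adults' resting place before dusk, confine the beam to it and confirm that no timer will interrupt the power. The room can follow its ordinary cycle.

This is a husbandry practice with thin evidence, and it needs validating in her species. She should interleave lit and unlit collections, starting at the lowest brightness that reveals the dish. Morning counts from precleaned, marked patches, scaled to the entire floor, will estimate the strays. Dividing the dish count by the dish count plus strays shows how much she recovers. She should settle on the least light that recovers most eggs, and only then decide whether she needs another cohort.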